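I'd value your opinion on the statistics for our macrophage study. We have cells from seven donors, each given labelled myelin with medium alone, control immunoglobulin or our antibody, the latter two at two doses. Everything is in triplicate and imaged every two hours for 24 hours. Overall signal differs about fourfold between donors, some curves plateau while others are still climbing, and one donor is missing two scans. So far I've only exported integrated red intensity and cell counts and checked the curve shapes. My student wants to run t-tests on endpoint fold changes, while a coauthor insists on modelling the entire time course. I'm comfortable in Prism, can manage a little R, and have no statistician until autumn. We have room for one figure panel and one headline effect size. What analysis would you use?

I'd reduce each curve to its area under the curve (AUC) and analyse log AUC with donor as the unit. That uses the whole time course without forcing one shape on it, and the log handles proportional differences between donors.

Divide red intensity by cell count, using starting counts if later segmentation is unreliable. Calculate AUC per well, average the triplicates, then take logs. Interpolate across the missing scans if they're internal. If they're at the end, use the window shared by all donors.

In Prism, run repeated-measures one-way ANOVA on the five conditions with the Geisser-Greenhouse correction. At one dose, chosen on biological grounds before testing, make three Šídák comparisons: antibody against medium, antibody against control immunoglobulin, and control against medium. Back-transform the differences and confidence limits. Your headline is the geometric mean ratio of antibody to medium, with its 95% interval. Give the other ratios and the second dose in the text.

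Control immunoglobulin, at least IgM, may itself lower myelin uptake over 24 hours, making an inactive antibody look stimulatory. Control against medium checks whether yours does. Claim increased uptake only if the headline interval lies above 1, and specificity only if the antibody also beats the control.

For the panel, plot AUC for all five conditions on a log axis, joining each donor's points, and put the curves in a supplement if allowed.

Your student's approach makes a reasonable sensitivity check, provided it uses log ratios and n is seven. A mixed model of the full course is worth the trouble mainly if you want to claim faster uptake specifically, which AUC can't distinguish from greater uptake.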